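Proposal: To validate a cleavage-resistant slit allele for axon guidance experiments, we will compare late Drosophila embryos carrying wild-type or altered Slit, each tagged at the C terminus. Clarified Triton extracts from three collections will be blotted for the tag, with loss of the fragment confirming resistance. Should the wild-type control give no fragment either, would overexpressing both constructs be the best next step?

Review: This validation follows a single end of the protein through a procedure that keeps only dissolved material. When a secreted protein is processed, the labelled end may become harder to extract than the precursor, and vanish from the blot although it is plentiful in the tissue. Here both constructs would then look resistant, whether or not the mutation works. Overexpression might only darken the full-length bands, at the cost of months of crosses.

The proposal should state that a missing C-terminal band is not, alone, a measure of Slit cleavage. Findings are mixed and the discrepancy is unexplained. The fragment can be distinct at around 80 kDa without collagenase, yet elsewhere is seen consistently only after digestion, at around 40 kDa.

I suggest a different fallback. Check the control at both sizes, allowing for the added mass of the tag, and probe both genotypes for the N-terminal fragment near 150 kDa, which a resistant protein should fail to yield. If the control has that fragment but no tagged partner, blot its insoluble pellet after hot SDS extraction, along with medium from gently dissociated embryos. Test for matrix retention by exposing washed cells to about 1 mg/mL type VII collagenase for 20 minutes at room temperature, with a mock digest, and blot supernatants and pellets. Compare the alleles only under conditions that recover a fragment from wild type.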